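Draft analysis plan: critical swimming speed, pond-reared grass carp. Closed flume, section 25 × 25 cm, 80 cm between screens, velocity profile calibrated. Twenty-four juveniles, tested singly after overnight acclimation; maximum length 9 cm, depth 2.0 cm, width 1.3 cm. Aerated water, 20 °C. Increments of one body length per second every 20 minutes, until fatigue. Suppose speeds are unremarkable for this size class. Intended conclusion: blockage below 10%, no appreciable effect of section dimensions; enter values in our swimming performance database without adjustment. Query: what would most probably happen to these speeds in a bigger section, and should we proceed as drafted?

What has to hold for the recorded speed to reflect the fish's capacity? The fish must meet the stated flow, swim freely, and stop because it is tired.

Does its body speed up the water? The section is 625 square centimetres. Even treated as a rectangle, the largest fish covers 2.6, or about 0.4%. Any correction would be tiny beside a step of one body length per second.

Could the walls hinder the tail or offer shelter? I expect a tail sweep of about 2 cm in a channel 25 cm wide, which leaves ample room. Slower water lies along any flume wall, but the profile has been calibrated. Nothing here suggests that the fish were sheltering in it.

What does low blockage leave untested? Length. Near fatigue, carp tend to shift from steady swimming to bursting and coasting. A short section can cramp that gait and put a fish on the rear screen early. The speeds could still look ordinary, because comparison values may come from short flumes too. So I take little comfort from their being unremarkable.

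Is this section short for these fish, then? It is nearly nine body lengths for the largest one. That leaves about 70 cm to surge forward and drift back. A burst against a near critical current should gain only a body length or a few. I therefore doubt that the screens end trials prematurely.

I expect a bigger section to give much the same speeds, with any gain small beside the variation among fish. I am fairly confident of this, although it is an inference from the geometry. Proceed as drafted and enter the values without adjustment.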